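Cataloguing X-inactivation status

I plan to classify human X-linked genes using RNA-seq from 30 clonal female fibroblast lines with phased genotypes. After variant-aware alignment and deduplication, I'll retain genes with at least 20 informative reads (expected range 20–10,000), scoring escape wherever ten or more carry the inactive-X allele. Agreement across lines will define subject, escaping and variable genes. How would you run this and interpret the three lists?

Your clonal lines and phased genotypes let you measure inactive-X expression directly, so the thing to examine is what ten reads means across your coverage range. At 20 informative reads, it requires 50% of expression to come from the inactive X. At 200 it requires 5%, and at 10,000 just 0.1%.

That 500-fold difference is easily enough to change calls. A gene with a substantial 20% inactive-X share gives about four reads out of 20 and is called subject. An effectively silenced gene with 0.3% background, a plausible rough figure for sequencing error and trace leakage, gives 30 out of 10,000 and is called escaping. Variant-aware alignment and deduplication don't correct this.

Agreement across lines won't rescue it either, because abundant genes tend to be abundant in every line, so the error repeats. Genes whose counts hover around ten will look variable as depth, expression and the number of heterozygous sites change.

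As planned, your lists would substantially reflect coverage. The escape list would collect highly expressed silenced genes, the subject list would hide weakly expressed escapees, and the variable list would include many genes that merely straddle the cutoff.

I would instead estimate the inactive-X fraction for each gene in each line, with a beta-binomial interval. Choose a biological threshold, such as inactive-X expression at 10% of the active X, which is about 9% of total reads. Call escape when the interval lies above it, subject when it lies below, and otherwise leave the call indeterminate, as many 20-read observations will be. Use established silenced genes to estimate background and confirm clonality. Reserve variable for genes with confident calls in both directions, ideally in at least two lines each. Finally, downsample the well-covered genes to check that their calls become uncertain without systematically switching category. You can then interpret the lists as inactivation status in fibroblasts.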